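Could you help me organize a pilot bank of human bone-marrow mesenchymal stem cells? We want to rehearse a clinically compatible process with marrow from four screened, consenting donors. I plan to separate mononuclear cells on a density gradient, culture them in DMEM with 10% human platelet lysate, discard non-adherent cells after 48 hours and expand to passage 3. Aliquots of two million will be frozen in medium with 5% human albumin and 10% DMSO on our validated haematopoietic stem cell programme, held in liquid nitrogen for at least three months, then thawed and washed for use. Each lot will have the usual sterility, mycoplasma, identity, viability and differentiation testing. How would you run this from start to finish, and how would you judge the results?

This is a standard process and should give you a usable bank. Keep donors separate, add heparin if your lysate requires it, feed twice weekly and passage at 70–80% confluence, recording population doublings. At passage 3, sample for testing, freeze promptly at about 1°C per minute and store in vapour-phase nitrogen. After three months, thaw rapidly at 37°C, dilute and wash.

Could freezing in DMSO spoil the cells? Serious loss would take poor cooling, warming in storage or prolonged warm DMSO exposure, which your validated programme and prompt washing guard against. Expect modest cell loss and a lag of a day or so, with markers, growth and differentiation retained.

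Judge thawed vials against preset criteria: negative sterility and mycoplasma tests, at least 70% viability (roughly 80–90% is likely), at least 95% positivity for CD73, CD90 and CD105, no more than 2% for haematopoietic markers, and bone, fat and cartilage differentiation. Yields will vary by donor, but the lots should pass, so go ahead as planned.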